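Fly gut stem cells given the death inhibitor DIAP1 can grow larger, and nobody knows why. Larger cells have more crinkled outlines, so an apparent shape defect may only reflect size. That was this morning's reading.

The afternoon's was on attention. People who are easily distracted get higher scores for learning to ignore a location, partly because they have more to suppress. In both, a bystander trait earns points meant for something else.

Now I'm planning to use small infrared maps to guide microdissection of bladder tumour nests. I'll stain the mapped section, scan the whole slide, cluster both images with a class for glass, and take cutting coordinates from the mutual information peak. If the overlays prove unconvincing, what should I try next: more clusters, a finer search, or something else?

My windows have their own bystander, the amount of glass mixed in with tissue. It can earn points as size and distractibility do, since tumour lying consistently over glass is informative to this score. I'd be drawn toward margins and cut the wrong cells. A finer search would just locate that false peak more precisely.

Those fields match or adjust for the trait, whereas I can build the correction into the score. I'll try restricted mutual information, which makes tissue–background pairings somewhat costly while tissue labels pair as they like. After marking background in the scan and the raw spectra, I'll maximize MI + m·log(1−α) + b·log(1 + αm/b), where m is the fraction of pixels blank in one image only and b the fraction blank in both. I'll start at α = 0.25, and cut only where the nests overlay and the position holds from 0.2 to 0.4.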